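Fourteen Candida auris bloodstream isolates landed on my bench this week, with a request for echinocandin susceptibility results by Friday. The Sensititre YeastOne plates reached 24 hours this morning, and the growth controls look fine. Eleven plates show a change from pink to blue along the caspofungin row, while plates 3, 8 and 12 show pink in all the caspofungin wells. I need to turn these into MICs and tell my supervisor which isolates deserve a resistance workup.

First I need to look at how much has actually grown in the caspofungin wells of plates 3, 8 and 12. Using the magnifying mirror, I'll work upward from the weakest concentration and stop at the first well holding about 50% less growth than the drug-free control. That is my MIC even if the liquid is bright pink, and I'll note that I read it by growth. If I reach the end without such a well, the result really is off-scale.

Simply writing "above 8 mg/L" would assume that pink means uninhibited. It only means the cells are metabolizing, and wild-type C. auris can manage that across the row while caspofungin holds it back. FKS1 mutants give the same color.

The remaining eleven are straightforward. I'll take the first purple or blue well and pay no attention to any pink beyond it.

I mustn't carry the growth endpoint over to anidulafungin, micafungin or fluconazole, where it would make me miss more resistance. Those stay as color readings on all fourteen plates.

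My workup list can't rest on caspofungin. It will contain every isolate whose anidulafungin or micafungin MIC is over 0.25 mg/L, and those go for FKS1 sequencing or confirmatory testing. Waiting for the tentative CDC breakpoint of 4 mg/L would let a sizable share of mutants through. I'll describe the flag as a suspicion, since it comes from one laboratory's isolates, with mutants from clade I only, and hasn't been tied to treatment outcomes.

I'm also departing from the manufacturer's instructions and relying on my own eye, so the three growth readings are provisional until we validate. For that, two of us will independently score both endpoints on coded, sequenced mutants and wild types, some with all-pink rows. We'll set up reference microdilution from the same suspensions and tally errors in each direction, also checking against genotype because the reference can overlook mutants.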